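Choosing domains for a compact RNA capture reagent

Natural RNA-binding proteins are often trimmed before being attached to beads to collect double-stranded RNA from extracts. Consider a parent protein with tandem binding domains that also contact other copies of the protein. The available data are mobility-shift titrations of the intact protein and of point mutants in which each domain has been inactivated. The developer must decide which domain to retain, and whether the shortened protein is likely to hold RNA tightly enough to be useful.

It seems natural to discard the domain whose mutation costs the least affinity. However, a mutation can alter assembly as well as RNA contact. The weakened protein may form a larger, slower complex, apparently a multimer, while still giving only one band. An affinity that depends on several cooperating subunits may disappear on trimming. The choice therefore requires knowing what each band contains.

1. Compare mobilities directly. Titrate all variants in parallel against trace RNA, from below nanomolar to micromolar protein. Include wild type at both extremes to locate its complexes. A mutant of unchanged mass that migrates more slowly may be multimerizing.

2. Measure size as concentration rises. This is the decisive step, since mobility also reflects charge and shape. Perform gel filtration at three or more protein concentrations through the binding transition, and find the protein by immunoblotting. Defined complexes tend to keep their elution position, while growing multimers emerge ever earlier. One concentration cannot reveal this trend.

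3. Run the components separately. A short duplex can elute like a considerably heavier protein, and a protein-only sample shows whether assembly occurs without RNA. Regard subunit numbers as estimates, and turn to light scattering when they are ambiguous.

4. Challenge preformed complexes with increasing unlabeled RNA. Conversion to a faster band suggests redistribution of extra protein. Release straight to free probe is compatible with either one bound protein or a stable oligomer.

5. Compare like with like. For equal stoichiometries, a domain's contribution is ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], where R is the gas constant and T is absolute temperature. For unequal ones, tabulate apparent Kd and size. The bias may run either way, as avidity strengthens apparent binding and sequestration weakens it. Base the design instead on the affinities of isolated domains or deletions shown to be monomeric.

Some proteins keep their usual assembly after such mutations, and the mechanism in those that change is unproven. Tags, preparation and buffer may also matter, so test each candidate under its intended working conditions.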